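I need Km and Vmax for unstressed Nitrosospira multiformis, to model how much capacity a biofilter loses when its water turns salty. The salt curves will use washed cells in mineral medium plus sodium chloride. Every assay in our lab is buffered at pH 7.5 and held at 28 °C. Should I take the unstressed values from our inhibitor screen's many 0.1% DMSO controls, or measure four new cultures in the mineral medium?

Best answer: The usual worry is that pH or temperature differences will shift the free ammonia fraction, but you hold both constant. Look instead at the ingredient that only your proposed baseline contains. Subtracting a control also subtracts whatever that control does by itself, which makes a treatment acting in the same direction look weak.

This happens in light-driven disinfection. Bare plastic can remove bacteria from water, probably by adhesion, while plastic with a light-activated coating removes few in darkness. Using the bare surface as background therefore understates the killing.

Your DMSO vials could carry a similar private loss. Their lowered plateau would hide part of the salt damage, and your model would make the biofilter look too tolerant.

Measure the new cultures. DMSO at 0.1% can cut both apparent Km and Vmax by around 10% to a third with growth unchanged, and your species seems more sensitive than Nitrosomonas europaea. Nobody knows why, and not every lab sees it, so don't apply a correction factor. Split each washed culture and run a DMSO curve beside the solvent-free one, both to saturation. Compare the parameters individually, since Vmax/Km can stay put while both fall. Feed the solvent-free means into your model.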